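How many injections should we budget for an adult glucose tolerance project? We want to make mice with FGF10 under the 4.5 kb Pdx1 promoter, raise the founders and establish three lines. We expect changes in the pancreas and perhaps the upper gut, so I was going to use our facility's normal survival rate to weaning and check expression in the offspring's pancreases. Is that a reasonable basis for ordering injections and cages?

Normal survival is the wrong basis for this construct. It is active in embryonic lung as well as pancreas and gut. Expect enlarged, malformed lungs in about half of founders, and expect deaths around birth. If you first look at weaning, you will see a selected group of survivors and could blame the shortage on poor injections or pancreatic failure.

Put an embryo collection ahead of the breeding work.

1. Obtain at least five transgenic founders at E18.5. The chance of seeing an effect of frequency p at least once in n founders is 1 − (1 − p)^n, or about 97% here. That is enough to reveal the defect, but too few to estimate survival.
2. Genotype everything and retain nontransgenic littermates as your negatives.
3. Take the entire lung from every founder along with pancreas, stomach and duodenum. Look for oversized lobes and widely spaced terminal branches.
4. Give each lobe its own label and process it separately. Sometimes only one is abnormal, so a single piece can be falsely reassuring.
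5. Run transgene-specific RT-PCR on each lobe, including no-RT controls, and do in situ hybridization at several depths. The strongest signal sits in lone cells or small clusters. Antibody staining alone cannot identify the source, because FGF10 is secreted.
6. Tabulate lung and pancreatic findings by founder, to see whether the pancreatic change you want comes with lung damage. Do not score a healthy-looking transgenic lobe as unexposed, even without detectable transgenic protein, since it may have met FGF10 earlier.

Any line you later establish needs its own prenatal lung examination before you describe it as specific to pancreas and gut, because survival does not show that its lungs were spared. Order the embryo session now, and hold the cage order until you have examined those lungs.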